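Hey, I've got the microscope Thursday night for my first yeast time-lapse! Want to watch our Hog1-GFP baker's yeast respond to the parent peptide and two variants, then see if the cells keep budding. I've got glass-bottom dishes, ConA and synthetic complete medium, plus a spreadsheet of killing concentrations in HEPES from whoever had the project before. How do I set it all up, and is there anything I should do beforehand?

Run a dose test before Thursday, because salts in synthetic complete can weaken peptides far below their HEPES potency. Even close variants may be affected very differently, so don't scale their doses from the parent's. Try twofold dilutions of each, roughly 0.5 to 64 µM, at your imaging cell density, and pick doses that slow growth without stopping it.

On the night, coat dishes with 1 mg/mL ConA for 15 minutes and rinse. Settle log-phase cells (OD about 0.2) for 10 minutes, wash, and rest them for 30 minutes at 30 °C. Low-fluorescence medium helps.

Take baseline frames, then add an equal volume of warm 2× peptide in medium. Image GFP gently every minute or two for 30 minutes, then brightfield every five minutes for four hours.

Include a vehicle control, and start with 0.4 M NaCl, which should send Hog1 nuclear within five minutes.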